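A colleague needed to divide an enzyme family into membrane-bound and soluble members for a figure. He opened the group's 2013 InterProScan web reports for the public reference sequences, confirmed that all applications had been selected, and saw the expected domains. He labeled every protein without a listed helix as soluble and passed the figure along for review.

Reports from that era can lack helices merely because the query was identical to a UniProt entry. The gap, attributed to licensing, carried no warning and disappeared when one residue was changed. Selecting all applications does not show that they ran, so his soluble labels are unsupported.

He should replace them with "undetermined", run standalone TMHMM and SignalP, and write "predicted soluble" only for complete sequences without an anchor. How often this happened is unmeasured. Comparing a known UniProt membrane protein with a one-residue variant will show whether his current version does it.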